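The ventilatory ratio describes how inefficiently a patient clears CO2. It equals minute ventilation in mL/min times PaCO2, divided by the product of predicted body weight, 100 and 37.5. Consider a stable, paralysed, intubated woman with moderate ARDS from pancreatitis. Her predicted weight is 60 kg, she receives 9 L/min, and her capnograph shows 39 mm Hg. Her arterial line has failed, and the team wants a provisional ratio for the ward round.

Any error in PaCO2 passes proportionally into the ratio. Entering 39 gives 1.56, which is probably too reassuring, since ordinary end-tidal values in ARDS fall about 10 mm Hg short. Adding a constant is unreliable because the shortfall grows with hypercapnia.

Obtain a better input with a long inspiratory hold. Confirm that she makes no efforts and can tolerate a pause. Keeping oxygen unchanged, select 10 breaths per minute and I:E 1:2, which allows 4 seconds for expiration. Hold at end-inspiration for 10 seconds, then read PCO2 at the end of the first exhalation. Check the plateau and flow trace, and restore her settings.

This breath averages 1–2 mm Hg above PaCO2, probably because alveolar gas mixes and approaches venous levels while slow units get time to empty. Add nothing for dead space.

If it read 52, the ratio, using her original minute ventilation, would be 9,000 × 52 / 225,000, or about 2.1. Individual errors of 6–7 mm Hg translate to nearly ±0.3. Evidence is thin and does not cover severe ARDS, so confirm with arterial blood before any close decision.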